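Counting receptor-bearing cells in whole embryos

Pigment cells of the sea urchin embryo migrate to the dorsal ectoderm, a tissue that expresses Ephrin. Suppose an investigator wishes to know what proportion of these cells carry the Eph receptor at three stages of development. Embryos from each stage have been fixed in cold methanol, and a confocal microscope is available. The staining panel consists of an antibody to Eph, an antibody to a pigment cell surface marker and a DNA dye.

A fixative is suitable when it preserves both the antigen and the structure being measured. Methanol fails this test when Ephrin is being localized around the ectoderm. Most of that ligand's signal is on cytonemes, slender basal extensions that disappear in methanol or routine formaldehyde even though the epithelium continues to stain. Retaining them requires a cytoskeleton-stabilizing preparation, namely 20 minutes in formaldehyde buffered with PIPES, EGTA and magnesium (PEM).

The present panel contains no antibody to Ephrin. Both of its antigens can be detected after methanol, and both will be scored on pigment cell bodies. The loss of ectodermal cytonemes therefore removes nothing from the count, and the investigator should proceed with the existing material.

First, rehydrate the embryos through gentle changes of PBS and block them in normal serum. Next, incubate them with both primary antibodies at their established dilutions. Wash, add secondary antibodies that distinguish the two primaries, and include the DNA dye. Wash again and mount with spacers to avoid flattening the specimens. Process all stages together, with single-antibody controls to detect bleed-through and a control without primary antibodies to establish background.

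Collect stacks through whole embryos at constant settings. Identify each pigment cell as a nucleus surrounded by the surface marker, keeping the Eph channel hidden so that receptor brightness does not influence selection. Then reveal that channel and classify each cell against a threshold chosen beforehand from the controls.

Finally, divide the number of Eph-positive pigment cells by the total number of pigment cells in each embryo. Compare these proportions across stages, and repeat with cultures from different parents. The result describes how commonly pigment cells carry detectable receptor at each stage.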